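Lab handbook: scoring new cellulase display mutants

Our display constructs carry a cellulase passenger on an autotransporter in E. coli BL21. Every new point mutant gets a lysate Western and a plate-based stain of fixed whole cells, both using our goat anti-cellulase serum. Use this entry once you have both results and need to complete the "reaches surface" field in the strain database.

1. Enter "yes" for stained, intact cells and "not detected by serum" for dark ones. Even with a normal Western, one substitution can conceal a working surface passenger from the serum, presumably by altering its fold.
2. Incubate dark mutants, unfixed, with proteinase K (initially 20 µg/mL, 10^9 cells/mL, 37°C). This is the key test because it needs no accessible epitopes. Pick a duration that clears wild-type passenger but preserves a protease-sensitive periplasmic protein, showing that digestion stayed outside.
3. Stop the reaction and blot treated and untreated samples. The goat serum works here because the protein is denatured.
4. Stain triple FLAG versions for the tag, after checking expression, to obtain independent evidence. Include wild-type, untagged and export-defective controls, all in BL21, since background can affect staining.
5. For constructs that normally shed, blot filtered, precipitated medium. Correct cleavage and release without lysis indicate export.
6. Enter "yes" for demonstrated exposure, ideally by two tests, and "unresolved" for conflicts. Reserve "no" for expressed mutants that are negative throughout but digestible after permeabilization, since some folds resist proteases.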